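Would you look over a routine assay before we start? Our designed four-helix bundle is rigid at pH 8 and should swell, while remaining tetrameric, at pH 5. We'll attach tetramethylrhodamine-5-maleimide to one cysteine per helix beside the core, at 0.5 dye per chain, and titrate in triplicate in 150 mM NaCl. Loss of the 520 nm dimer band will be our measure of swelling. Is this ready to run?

The transition you want to follow changes two things for a closely anchored label: how far away its neighbour is, and how easily it can turn. A signal that needs aligned partners responds to both, and the gain from easier turning can outweigh the loss from greater distance.

Your compact bundle might prevent the rhodamines from lying flat against each other until it swells. The band would then grow, and you might discard a working design. Such a reversal occurs at one channel gate, probably through this effect, though I can't say that your bundle will share it.

I would therefore add an independent measure before running. Short-tethered dyes need orientational freedom as well as nearness to stack, so take separation from anisotropy, which increases as energy transfer between dyes weakens. Titrate a batch with 0.05–0.1 dye per chain alongside yours. Swelling should narrow the anisotropy gap between them. Check that the sparse batch stays nearly flat and that mean lifetimes agree across batches and pH, or dye motion and quenching could confuse the result. Record A520/A554 too, but assign its direction from independently verified compact and swollen samples.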